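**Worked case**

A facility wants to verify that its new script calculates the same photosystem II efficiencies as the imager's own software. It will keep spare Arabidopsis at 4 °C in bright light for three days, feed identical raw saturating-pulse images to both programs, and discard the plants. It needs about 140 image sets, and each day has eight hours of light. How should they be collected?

The job calls for probing the same living tissue many times, and probes can alter the function they record. The stain SiR-actin, for example, can raise blisters on the cells it is meant to outline. In chilled Arabidopsis, pulses more frequent than hourly can reportedly depress photosynthesis, and that may well happen here.

To mislead, however, the depressed value must be taken as a statement about undisturbed plants. This facility asks only whether two calculations agree. Both receive identical images, so any injury enters both equally. Whether a leaf's efficiency is high or low, a discrepancy must come from the processing.

Let the number of images set the schedule. Pulse every ten minutes through the three light periods, collect the resulting 144 sets, and compare the outputs image by image.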